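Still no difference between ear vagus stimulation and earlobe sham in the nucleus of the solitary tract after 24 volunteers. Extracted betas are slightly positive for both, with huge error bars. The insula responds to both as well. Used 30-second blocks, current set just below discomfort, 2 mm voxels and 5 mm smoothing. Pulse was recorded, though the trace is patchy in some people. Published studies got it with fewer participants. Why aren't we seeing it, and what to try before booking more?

Most likely, physiological noise is swamping a very small signal. The nucleus is only a few millimetres across and lies beside pulsating CSF, which 5 mm smoothing mixes in. Earlobe stimulation also isn't inert, so the true difference may be small, and the insula response may just reflect sensation. Small published studies tend to overestimate effects.

Before booking anyone, map temporal SNR in the dorsal medulla and check coverage and alignment. Then run one planned reanalysis with brainstem-weighted registration, 0 to 3 mm smoothing and an independent mask on the stimulated side. Use RETROICOR where the pulse trace is good, and CSF components and motion regressors in everyone. If the error bars shrink, particularly with good traces, noise was the obstacle. Plot the time course too, since a response that fades over 30 seconds needs an onset regressor.

If that doesn't help, pilot a few people with repeated runs, reliable pulse recording and a breathing belt. Confirm that the electrode sits in the cymba conchae, match perceived intensity across sites, and try shorter blocks or stimulation during exhalation.

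Resume recruiting only if the pilot variance suggests that a feasible sample could detect a worthwhile effect. Otherwise, report the paired difference and its confidence interval as inconclusive.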